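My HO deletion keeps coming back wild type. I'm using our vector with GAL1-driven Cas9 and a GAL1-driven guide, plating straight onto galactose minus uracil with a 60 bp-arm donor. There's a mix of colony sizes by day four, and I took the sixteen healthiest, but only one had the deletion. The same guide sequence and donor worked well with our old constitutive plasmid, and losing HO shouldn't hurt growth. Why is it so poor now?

You're probably picking escapers, so take the small colonies instead. Your two GAL1 promoters can recombine, probably deleting Cas9 or the guide while keeping URA3. Those cells grow unhindered, while Cas9 expression and break repair slow the rest, so correct clones can be small even though losing HO is harmless.

1. Genotype sixteen small, well-separated colonies at day four or five, restreaking on glucose first and using primers outside the donor arms. Your deletion may already be there. Positives should grow normally once the plasmid is lost.
2. PCR across the plasmid cassettes from a few large colonies, and digest your stock. A deletion confirms rearrangement and calls for an intact prep or different promoters.
3. If the plasmid is intact and small colonies are also wild type, suspect weak or late cutting. Recover in raffinose, then induce in liquid galactose while donor remains, and check that the guide has processing elements such as ribozymes.

If you just need the strain, use the constitutive plasmid.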